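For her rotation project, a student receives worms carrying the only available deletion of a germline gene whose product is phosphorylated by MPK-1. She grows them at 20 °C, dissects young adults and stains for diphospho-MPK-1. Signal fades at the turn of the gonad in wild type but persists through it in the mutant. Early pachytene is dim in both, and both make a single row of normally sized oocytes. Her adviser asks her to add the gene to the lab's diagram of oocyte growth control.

Question 1. Can she draw the gene as an inhibitor of MPK-1 output?

Answer. She cannot yet. The small oocytes caused by activated Ras are attributed to precocious activation in early pachytene, which speeds meiotic progression. Activation in the loop alone is insufficient. Her mutant resembles rskn-1, whose loss adds loop signal but suppresses activated let-60 and enhances weak mpk-1. A substrate might both pass the signal on and restrain the kinase, so removing it could give more phosphorylation with less effect. That mechanism is unproven, and the rskn-1 evidence rests on one allele and mostly qualitative imaging, so she must test her own gene.

Question 2. Which experiment best tells her what to draw?

Answer. She should cross the deletion into both let-60 gain-of-function and weak mpk-1 animals. She then measures oocytes in wild type, singles and doubles at 20 and 25 °C, because even nulls can depend on temperature. If the deletion restores the small let-60 oocytes toward normal and makes the large mpk-1 oocytes larger, the gene promotes this output and gets an arrow. If it worsens the let-60 defect and eases the mpk-1 defect, it gets an inhibitory bar.

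Question 3. How should she check the result?

Answer. She should label each genotype with its own marker antibody, combine the gonads for staining, and image them on a single slide using the wild-type exposure. Early pachytene, midpachytene, the loop and proximal oocytes each get a separate score. She should also examine phosphorylation of HTP-1, another MPK-1 substrate, and look for pachytene nuclei beyond the loop, which would fit reduced signaling. Size needs this support because ooc-5 mutants make small oocytes with normal staining. Nor can she assume that lip-1 provides a high-signaling control. Labs disagree about its effect, so she would first have to test that strain for the same region and output.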